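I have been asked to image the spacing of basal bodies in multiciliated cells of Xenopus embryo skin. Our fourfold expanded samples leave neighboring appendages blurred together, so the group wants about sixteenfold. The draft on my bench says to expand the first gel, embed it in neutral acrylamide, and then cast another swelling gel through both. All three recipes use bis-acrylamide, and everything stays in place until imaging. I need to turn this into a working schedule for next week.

Before each recasting, I must soak the gel in 0.2% ammonium persulfate and 0.2% TEMED in water, with no monomer, rocking for 2.5 hours at 37 °C. Some bis reacts at just one end, and following the draft would let the free ends stitch successive networks together, probably hindering expansion. Rinsing leaves those vinyl groups attached, whereas radicals use them up. I will then clear the initiator with half an hour in 37 °C water and another at room temperature. I cannot assume how much this helps frog skin, so I will also measure scale and distortion in untreated siblings.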